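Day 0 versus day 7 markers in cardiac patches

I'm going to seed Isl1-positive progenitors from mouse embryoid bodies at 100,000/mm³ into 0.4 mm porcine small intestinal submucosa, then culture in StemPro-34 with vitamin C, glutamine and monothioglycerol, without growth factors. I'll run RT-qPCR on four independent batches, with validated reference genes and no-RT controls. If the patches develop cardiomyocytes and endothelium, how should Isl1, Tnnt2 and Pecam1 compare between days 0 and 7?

A progenitor leaving an embryoid body is dissociated, settles onto matrix and, within hours, finds itself among crowded neighbours. Nothing in the medium is supplied to maintain self-renewal, while vitamin C and local signals favour differentiation. Cells becoming cardiomyocytes turn down Isl1 and build sarcomeres, and those becoming endothelium accumulate Pecam1. Seven days is enough for both.

The submucosa is not inert, since its matrix and residual growth factors may alter proliferation or lineage balance. To reverse the expected pattern, however, it would have to hold most cells as progenitors or divert them elsewhere, which fits poorly with patches that develop both lineages. Its influence should mainly affect the size of the changes.

Deeper cells also experience less oxygen at this density. They lie at most 200 µm from a surface, or 400 µm from the medium if the patch rests on plastic, so some hypoxia is plausible. That could reduce yield or favour endothelium through VEGF, but the better supplied layers should still differentiate and contribute most of the intact RNA.

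Finally, undifferentiated mouse embryonic stem cells express Pecam1, so carryover could raise the day 0 baseline. Masking endothelial differentiation would require substantial contamination, which is unlikely in an Isl1-positive population.

Relative to day 0, Isl1 should therefore be lower at day 7, while Tnnt2 and Pecam1 should both be higher. Isl1 need not disappear, and Tnnt2 will probably rise more than Pecam1 without added VEGF, although the fold changes depend on baseline expression and do not give cell proportions.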